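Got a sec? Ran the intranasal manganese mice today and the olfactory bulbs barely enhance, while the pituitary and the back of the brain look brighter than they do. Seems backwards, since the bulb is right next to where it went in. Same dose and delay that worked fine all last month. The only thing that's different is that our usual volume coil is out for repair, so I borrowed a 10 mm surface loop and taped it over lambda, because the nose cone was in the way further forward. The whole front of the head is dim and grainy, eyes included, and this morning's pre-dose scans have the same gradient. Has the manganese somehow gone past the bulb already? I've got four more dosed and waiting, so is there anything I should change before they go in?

It's almost certainly the coil position, so move the loop over the bulbs before the next mouse goes in. A 10 mm loop loses sensitivity quickly beyond its rim, and the bulbs are roughly 8 to 9 mm in front of lambda. The dim eyes and the same gradient before dosing rule out manganese as the cause of the shading. The pituitary is normally bright on T1 and readily takes up any circulating manganese, so it doesn't mean the tracer has moved on.

Centre the loop on the midline, between the eyes or just behind them, flat and close to the scalp. To make room, pull the cone forward or swap it for a slim one made from a cut syringe, checking that anaesthesia and scavenging still work. Put the bulbs at isocentre, retune and match if the coil allows, and reshim. If the loop also transmits, calibrate the power on a slab through the bulbs, since the wrong flip angle will cost you T1 contrast. Run a quick localiser and look for clear bulbs and eyes, with the signal now fading towards the cerebellum.

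Try the setup on a spare mouse or a tube of dilute manganese if you can, and record each animal's actual delay. An extra half hour matters little at 24 hours, but much more at one or two. If the loop won't fit, borrow any volume coil that takes a mouse, even a rat coil, and add averages.

Moving the coil means these four won't be directly comparable with their pre-dose scans, and raw intensities won't match last month's either. Normalise to adjacent unenhanced tissue or, better, add a variable-TR T1 map, which is largely insensitive to receive shading.

For the mice already scanned, post-dose to pre-dose ratios may be usable if the position and gain matched. Bias correction won't recover signal lost in noise, though, so rescan them today if your protocol allows.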